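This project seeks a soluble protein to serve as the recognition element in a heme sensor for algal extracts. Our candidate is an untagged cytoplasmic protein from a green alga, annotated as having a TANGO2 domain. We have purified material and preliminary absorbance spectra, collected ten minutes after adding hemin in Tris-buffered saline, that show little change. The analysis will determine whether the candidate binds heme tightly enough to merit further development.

We will establish incubation time and redox conditions before estimating affinity. A TANGO2 protein's Soret signal can lag ferric hemin addition by more than four hours, while reductant can hasten and amplify it. An immediate titration could therefore eliminate a real binder.

The primary comparison will use 10 µM each of protein and hemin, with or without 5 mM fresh dithiothreitol, shielded from light at 20 °C. Spectra will be collected initially, after half an hour, and hourly until hour six. The response, ΔA, will be absorbance near 412 nm after subtraction of buffer-corrected, identically aged controls containing each component alone.

Using the stronger condition and its plateau time, we will incubate separate samples with 0–30 µM hemin. Apparent Kd will come from ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with total protein P, total heme H, and S = P + H + Kd.

Our schedule draws on limited, chiefly bacterial evidence, so the algal time course will govern. Advancement will require a negative result with a nonbinding protein and confirmation by absorbance-corrected tryptophan quenching.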